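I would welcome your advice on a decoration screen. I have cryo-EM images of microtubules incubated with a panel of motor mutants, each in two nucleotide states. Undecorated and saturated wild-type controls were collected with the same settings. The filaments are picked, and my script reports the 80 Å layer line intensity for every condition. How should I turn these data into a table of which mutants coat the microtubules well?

That intensity reports both how many motors are bound and how regularly they sit. A full but mobile coat can therefore score as sparse.

Build your table from real-space averages of segments chosen regardless of apparent decoration. Average along the axis, scale to the wall, and integrate a generous outer band to obtain M. Estimate coverage as (M − M_bare)/(M_saturated − M_bare). Enter high coverage with low intensity as "coated, disordered". This score is still provisional, so test it on control replicates and verify disagreements by co-sedimentation under the same conditions.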